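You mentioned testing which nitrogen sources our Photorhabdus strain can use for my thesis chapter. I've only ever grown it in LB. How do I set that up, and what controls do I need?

Grow it in a defined medium with one nitrogen source at a time, but first get it growing on glutamine or glutamate, because Photorhabdus may not use inorganic nitrogen. That may vary by strain, so include ammonium as a test source. Start with M9 made without ammonium chloride, with 0.4% glucose or 20 mM mannose, 2 mM magnesium sulfate, 0.1 mM calcium chloride, trace metals and vitamins, including nicotinate and para-aminobenzoate. Adding 0.1% pyruvate often helps Photorhabdus get started.

Grow primary-form colonies overnight in LB at 28 °C, wash twice in nitrogen-free medium, and inoculate at an OD600 of 0.05. Add each neutralized, filter-sterilized source at 10 mM nitrogen, preparing glutamine and urea fresh. Shake at 28 °C and read for 72 to 96 hours, using three independent cultures.

Include a no-nitrogen control to measure carryover growth, glutamine or glutamate as the reference, 0.2% casamino acids to show the cells are healthy, and uninoculated blanks for each source. Confirm weak positives by subculturing into the same medium, and retest negatives with your reference source added to reveal toxicity.

If only casamino acids support growth in your pilot, your strain probably needs a particular amino acid. Identify it by omitting groups from a defined mixture, then add about 0.1 mM throughout, including the no-nitrogen control. For a broader screen, Biolog PM3B covers 95 sources, though it measures respiration rather than growth. Inoculate it in ammonium-free M9 salts with 20 mM mannose and dye, since the standard IF-0a fluid may inhibit Photorhabdus.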